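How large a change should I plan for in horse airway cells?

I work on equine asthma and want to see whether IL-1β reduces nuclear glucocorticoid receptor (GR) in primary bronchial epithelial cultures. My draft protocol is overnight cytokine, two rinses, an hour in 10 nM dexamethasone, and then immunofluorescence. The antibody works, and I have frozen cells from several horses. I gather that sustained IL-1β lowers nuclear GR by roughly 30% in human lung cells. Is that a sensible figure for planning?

Put IL-1β back in with the dexamethasone before you plan around that figure. It applies to cytokine present both overnight and during the steroid hour. Your rinses end the exposure, and on that schedule I would expect close to 100% of the steroid-only signal, compared with around 70% for continuous exposure. Inhibition seems to need prior exposure plus ongoing signaling, and modest overnight receptor loss cannot be relied on to carry it through a wash.

I would set it up this way.

1. Write out the contents of both media for your protocol and any you borrow from. The word "sustained" can cover pretreatment plus co-treatment.

2. Split each horse's cells into four steroid-treated arms, with IL-1β in neither phase, overnight only, during the challenge only, or in both. Rinse them all identically, and include vehicle and cytokine-only controls. Sixteen hours at 5 ng/mL is a reasonable starting point.

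3. Express each arm as 100 × its nuclear intensity / that horse's steroid-only nuclear intensity.

4. Across horses, estimate (continuous − pretreatment only) − (co-treatment only − steroid only). A negative value means more than additive inhibition.

5. Report nuclear and cytoplasmic intensities separately, and measure total GR, since receptor loss may contribute alongside altered transport.

6. Confirm a decrease by fractionation and immunoblotting, cytokine titration, and reversal with IL-1 receptor antagonist, starting at 1 µg/mL. For functional resistance, test several genes, because FKBP51 induction can suffer while GILZ and DUSP1 are spared.

These expectations rest on one human cell line, so horse cells may retain more of the effect. Your pretreatment-only arm will check that, and you can vary the delay between rinsing and steroid if persistence interests you. Read a null in that arm against a continuous arm that shows inhibition. Otherwise you cannot tell an effect that faded from one that never developed.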